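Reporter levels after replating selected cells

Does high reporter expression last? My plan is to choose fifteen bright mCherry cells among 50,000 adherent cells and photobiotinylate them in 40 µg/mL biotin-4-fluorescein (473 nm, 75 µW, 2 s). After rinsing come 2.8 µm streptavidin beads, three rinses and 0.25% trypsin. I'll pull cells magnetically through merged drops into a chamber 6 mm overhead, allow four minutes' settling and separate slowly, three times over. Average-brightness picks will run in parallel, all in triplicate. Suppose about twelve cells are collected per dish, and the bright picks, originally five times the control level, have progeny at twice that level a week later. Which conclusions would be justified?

With fifteen targets among 50,000 cells, even slight carryover deserves attention. Beads can stick nonspecifically, and merging drops can stir untagged cells upwards. However, the rinses remove loose beads, and cells without beads settle away from a chamber 6 mm overhead in each of three slow separations. A yield near twelve fits recovery of the targets, though it does not prove their identity. Ordinary contaminants would also pull the bright group towards the control, so they could not create the remaining difference. To explain the whole fall from fivefold to twofold, about nine of the twelve founders would have to be contaminants, assuming equal growth. That would require both poor target recovery and similar leakage across dishes, which is unlikely.

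The labels and handling could also affect the readout. Fluorescein contributes little in the mCherry channel, and although magnetic beads can autofluoresce, they are diluted among the progeny. Brief blue illumination and trypsin may cause transient stress, but the average-brightness picks receive the same treatment. None of these should produce a twofold difference a week later.

Finally, mCherry is stable, so inherited protein could imitate continued expression. The initial excess of four control units would fall to one after just two divisions. With roughly five to seven divisions in a week, however, only about 0.03 to 0.13 units would remain. This explanation therefore requires nearly stalled growth, which would be obvious from the colony sizes.

Given ordinary proliferation, the justified conclusion is that high expression is partly inherited over a week: the progeny remain twice as bright as controls, retaining about a quarter of the original excess. The decline is consistent with some of the initial brightness being transient, although a stray founder could add to it. The result does not establish permanence, distinguish genetic from epigenetic causes, or show whether all clones fade equally.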